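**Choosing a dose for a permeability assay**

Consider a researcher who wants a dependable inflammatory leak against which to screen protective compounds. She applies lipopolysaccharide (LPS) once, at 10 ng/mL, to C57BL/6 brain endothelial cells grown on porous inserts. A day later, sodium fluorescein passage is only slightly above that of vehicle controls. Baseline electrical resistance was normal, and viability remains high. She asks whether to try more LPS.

Fluorescein readings arise as tracer passes between endothelial cells and accumulates on the far side. Inflammatory signaling loosens the junctions, so a stronger stimulus generally increases passage.

In living mice, systemic illness limits that stimulus. A single injection large enough to cause leak may also kill, and two evening doses of 2 mg/kg, a day apart, can avoid this conflict. Findings vary among laboratories, so anyone using that regimen should pilot it.

Here the cells grow on inserts. There is no animal to develop shock, and an ordinary concentration series is the right next step.

1. Treat replicate inserts once with vehicle or 10, 100 or 1,000 ng/mL LPS.
2. After 24 hours, add fluorescein to the upper chamber and sample the lower chamber at intervals.
3. Calculate apparent permeability as (dQ/dt)/(A × C₀), where dQ/dt is the tracer transfer rate, A is membrane area and C₀ is the starting upper concentration.
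4. Measure viability in parallel.

Choose the lowest concentration that reproducibly increases permeability while leaving a viable, confluent monolayer.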